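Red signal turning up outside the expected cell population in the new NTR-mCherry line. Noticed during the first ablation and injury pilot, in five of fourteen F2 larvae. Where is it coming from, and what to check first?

My best bet is mCherry from killed cells being carried off by macrophages, since the protein stays fluorescent after engulfment. Check first whether the signal occurs in untreated, uninjured carriers, using any pre-treatment images and imaging non-carrier siblings at the same settings.

If it appears only after ablation or injury, as bright puncta in irregular cells, take a 20 to 30 minute time-lapse. Movement suggests macrophages, and an mpeg1 reporter or L-plastin stain will confirm it. Exclude those cells from counts and allow another day for clearance before wounding.

If it fills muscle fibres within hours of injury, only at wounds in ablated larvae, the damaged fibres have probably taken up released mCherry. Reimage over the next day or two, and leave fibres that fade out of survival and repair counts.

If untreated carriers show a consistent extra pattern, suspect a second insertion or a position effect. Five of fourteen would fit a segregating insertion, though the numbers are too small to tell. Outcross individual parents and keep a clean family with about 50% transmission, falling back on another founder if the pattern persists. Also check the driver's normal expression, since pax7, for example, labels neural and pigment cells, and inherited mCherry can linger in new fibres.

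Signal in non-carriers is autofluorescence, usually from pigment, gut or damaged tissue. It tends to show in several channels, and a narrower detection window helps.

Keep the five larvae separate and note their treatment and parents. Settle this before scaling up, because any extra cells that really express NTR may be killed too.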